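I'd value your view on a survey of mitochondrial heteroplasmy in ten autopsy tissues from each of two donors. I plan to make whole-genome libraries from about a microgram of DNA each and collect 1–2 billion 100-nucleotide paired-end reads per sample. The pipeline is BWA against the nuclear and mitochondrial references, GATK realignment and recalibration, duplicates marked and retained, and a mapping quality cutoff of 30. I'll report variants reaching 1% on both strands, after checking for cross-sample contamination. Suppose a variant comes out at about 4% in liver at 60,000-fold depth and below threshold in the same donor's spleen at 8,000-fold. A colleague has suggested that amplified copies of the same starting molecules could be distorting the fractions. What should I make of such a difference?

Duplicate removal was developed for nuclear sequencing at modest depth, where two fragments with identical ends probably descend from one molecule. That reasoning relies on there being far more possible fragment positions than fragments. Here, 60,000-fold coverage of 16,569 bases represents about five million read pairs, while a few hundred possible insert lengths give only several million combinations of ends. Many independent molecules will therefore be marked as duplicates by coincidence, and retaining them is reasonable.

True amplification duplicates would matter if few molecules had entered the library. A microgram of DNA represents roughly 150,000 cells, each with hundreds to thousands of mitochondrial genomes, so even inefficient library preparation should leave far more templates than reads at any site. The liver result corresponds to about 2,400 variant reads. Even if every molecule had been read ten times, roughly 240 independent observations would remain, giving an uncertainty of about half a percentage point either way. In spleen, 4% would give about 320 reads, against a threshold of about 80. Duplication adds noise, but nowhere near enough to bridge that gap, and the nuclear duplicate rate offers a direct check on library complexity.

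Standard alignment also relies on reads having a unique origin, which nuclear copies of mitochondrial sequence can violate. However, nuclear coverage here is roughly 30- to 130-fold, so a misassigned copy would supply tens of reads or perhaps a hundred, rather than 2,400. It would also contribute a larger fraction in spleen, where mitochondrial depth is lower, which is the opposite of the observed pattern.

Provided the contamination check is clean, the difference should be read as real tissue-specific heteroplasmy, at about 4% in liver and below the reporting threshold in spleen. Duplicates should stay in. The spleen result does not establish absence, and the comparison alone cannot distinguish a somatic mutation from unequal segregation or selection of an inherited variant.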